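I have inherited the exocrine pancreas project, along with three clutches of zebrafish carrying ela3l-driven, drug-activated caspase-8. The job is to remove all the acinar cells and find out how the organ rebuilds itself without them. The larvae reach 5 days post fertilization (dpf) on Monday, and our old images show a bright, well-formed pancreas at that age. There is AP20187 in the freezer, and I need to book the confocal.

Monday is tempting, but acinar tissue keeps dividing rapidly until about 7 dpf. Dosing early would leave several percent, probably immature cells that express the transgene only after washout, and their regrowth could mask any progenitor contribution. Extra drug would miss them too.

I will wait and give 5 µM AP20187 from 7 to 9 dpf. Two and four days after washout, I will count reporter-positive nuclei following 48 hours of EdU. Dividing acinar cells should be nearly absent. If they are common, I will try starting later.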